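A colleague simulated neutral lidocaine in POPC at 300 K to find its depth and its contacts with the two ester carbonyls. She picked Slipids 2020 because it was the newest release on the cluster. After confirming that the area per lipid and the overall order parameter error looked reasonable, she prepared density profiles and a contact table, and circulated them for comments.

Neither of her checks reveals the weakness that matters here. The update describes the headgroup and glycerol better than original Slipids, while its sn-1 order error is about four times larger. These changes largely cancel in an overall score, and the area barely moves. Meanwhile, the esters end up at one depth, shifting the very groups in her table.

She should run drug-free POPC under both versions with identical settings: Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs.

1. Obtain S = ⟨3cos²θ − 1⟩/2 for every hydrogen, with θ measured between its C–H bond and the bilayer normal. Average the absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2.
2. Look for gaps above 0.02 between the two hydrogens on sn-1 C2 or C3, an artifact of the update.
3. Confirm that the sn-1 ester is nearer the center than sn-2 by more than the block-averaged uncertainty.

These tests should favor the original, although its glycerol contacts remain doubtful. Whether lidocaine itself behaves differently is unknown, so any claimed preference for one carbonyl needs simulations with both versions.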